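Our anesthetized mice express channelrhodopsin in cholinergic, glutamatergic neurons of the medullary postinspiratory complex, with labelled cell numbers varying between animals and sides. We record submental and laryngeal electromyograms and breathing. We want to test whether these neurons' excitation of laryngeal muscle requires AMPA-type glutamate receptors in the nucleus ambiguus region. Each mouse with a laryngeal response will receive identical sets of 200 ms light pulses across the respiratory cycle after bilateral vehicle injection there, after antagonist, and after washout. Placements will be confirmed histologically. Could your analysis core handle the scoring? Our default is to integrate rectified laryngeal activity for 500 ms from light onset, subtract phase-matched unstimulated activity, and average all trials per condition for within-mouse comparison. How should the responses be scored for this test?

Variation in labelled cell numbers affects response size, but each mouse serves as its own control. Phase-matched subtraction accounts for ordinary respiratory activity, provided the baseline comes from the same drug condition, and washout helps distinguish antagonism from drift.

The remaining issue is whether one integral can serve when the responses differ in form. This region helps coordinate breathing and swallowing, so light may produce an isolated laryngeal burst on one trial and recruit submental muscle as well on another. Animals with sparse or lopsided labelling might show different patterns again. A study of swallowing would have to tell these apart. Here, however, the outcome is excitation of laryngeal muscle, and every such burst is an instance of it.

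The integral measures that activity regardless of which muscle peaks first. Its window covers the 200 ms pulse and a further 300 ms, allowing for both activity confined to the light and brief bursts that outlast it. Averaging then estimates the evoked output per pulse, with failures included. Because every mouse starts with a laryngeal response and receives the same pulse sets throughout, that quantity is comparable across its three conditions.

The default scoring is suitable, and the core should apply it to all responders with confirmed placements. A response that is present after vehicle, disappears with antagonist and returns after washout would indicate that the excitation depends on AMPA receptors in that region.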